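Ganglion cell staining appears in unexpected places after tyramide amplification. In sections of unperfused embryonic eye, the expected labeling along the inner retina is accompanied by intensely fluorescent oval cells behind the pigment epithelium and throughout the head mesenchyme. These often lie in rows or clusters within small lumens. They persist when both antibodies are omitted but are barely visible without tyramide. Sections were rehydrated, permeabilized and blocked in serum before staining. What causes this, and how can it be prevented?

These are almost certainly red blood cells in choroidal and mesenchymal vessels. Their hemoglobin has peroxidase-like activity and deposits tyramide without any antibody, and your protocol has no quenching step. Serum does not block this activity.

- After rehydration and before blocking, incubate in fresh 1% hydrogen peroxide in PBS for 30 minutes, then wash three times. If signal remains, try 3% for 10 to 15 minutes.
- If bubbling lifts the sections, use 0.3% peroxide in methanol for 30 minutes, provided your epitope tolerates methanol. Either treatment can dim native fluorescent proteins.
- If peroxide weakens the ganglion cell staining, quench after the primary antibody instead, but always before adding the HRP reagent. Keep azide out of the HRP and tyramide buffers, since it inhibits the enzyme.

Test this on adjacent quenched and unquenched sections given tyramide without antibodies, alongside one quenched, fully stained section. The oval cells should fade to their faint native autofluorescence while the inner retina stays bright. Embryonic red cells can be nucleated, so DAPI staining does not argue against this explanation.

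If the background survives quenching, a conventional fluorescent secondary is often enough for abundant ganglion cell markers. Letting future embryos bleed out in PBS before fixation also helps. Your existing retinal labeling remains usable wherever the same region is blank in the no-antibody control.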